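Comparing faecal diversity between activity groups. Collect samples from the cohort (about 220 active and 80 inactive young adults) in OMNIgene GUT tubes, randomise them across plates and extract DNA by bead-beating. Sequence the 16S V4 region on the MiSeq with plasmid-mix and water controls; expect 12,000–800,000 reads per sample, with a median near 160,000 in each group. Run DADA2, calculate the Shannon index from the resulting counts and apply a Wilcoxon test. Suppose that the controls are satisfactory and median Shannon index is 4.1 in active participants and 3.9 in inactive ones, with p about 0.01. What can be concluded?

If this result turned out to be wrong despite clean controls, I would look first at the unequal read depths, since you calculate Shannon from unrarefied counts spanning almost seventyfold. Deeper libraries reveal more rare variants, and neither control tests that across your samples. However, Shannon is governed mostly by the common taxa and has largely levelled off by 12,000 reads. I would expect residual depth effects of roughly a few hundredths, perhaps a tenth at the extremes. To create a gap of 0.2, the effect would have to be larger and the shallow libraries concentrated among inactive participants. Your matching median depths and randomised plates make that very unlikely.

The other step a plasmid mix cannot see is what happens before DNA is released, because it contains no cells to preserve or break. Incomplete lysis could shift Shannon values, but everyone gets the same stabiliser and bead-beating, with groups mixed across plates. That mainly affects comparison with other protocols, and there is no particular reason for it to manufacture a group difference here.

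Finally, the measurement could be right and the explanation wrong. Active people may differ in diet, adiposity, medication or gut transit time, any of which could plausibly contribute a gap of this size. That limits what you can say about cause, while leaving the observed difference intact.

You can conclude that active participants in this cohort have modestly higher faecal bacterial Shannon diversity, with medians of 4.1 versus 3.9 and p about 0.01. If you used natural logarithms, that corresponds to about 60 versus 49 equally abundant variants, or roughly 22% greater effective diversity. I would expect the difference to survive rarefaction essentially unchanged. Report it as an association with activity, without claiming that exercise caused it or that it indicates better health.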